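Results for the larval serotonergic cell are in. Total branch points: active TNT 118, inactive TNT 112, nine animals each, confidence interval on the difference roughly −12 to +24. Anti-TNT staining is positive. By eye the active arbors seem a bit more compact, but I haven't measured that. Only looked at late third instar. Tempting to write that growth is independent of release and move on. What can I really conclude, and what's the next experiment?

You can conclude that active and inactive TNT give no large difference in total branch point number at late third instar. The estimate is about 5% more branches, and the interval runs from roughly 11% fewer to 21% more, so a moderate increase remains possible. Inactive TNT may also shift branching slightly, possibly through residual activity, so without a reporter-only baseline you can't tell whether neither line changed or both did. Independence of growth from release goes too far, because you have measured one feature at one stage, and staining shows that the toxin is present without showing that release stopped.

Before collecting more larvae, measure the compactness in the stacks you have. Code the files and take convex hull volume as the main measure, with total cable length and a Sholl profile, normalising dimensions to neuropil width. The same cable in a smaller hull means denser packing, whereas less cable with the same branch count means shorter branches. Count dendritic and presynaptic branches separately too, since opposite changes can cancel in a total. Since these images suggested the idea, confirm any difference in a fresh batch.

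For the next experiment, I'd repeat the comparison with reporter-only larvae of the same background, and report all three pairwise differences. If inactive TNT falls between the other two, your current comparison may understate the effect. Keep late third instar and add first instar, because an early difference could have been made up later. Use timed egg collections and one identified cell in a fixed segment. Your interval implies a standard deviation near 18, so 20 to 25 animals per group would narrow it to about ±10%. Decide beforehand what size of change would matter, and check that the driver is on in the embryo, as late expression would miss initial outgrowth.

Alongside that, test the block. Loss of intact n-synaptobrevin staining supports cleavage, though neighbouring terminals can mask it. Stimulating the cells with CsChrimson while imaging a GRAB serotonin sensor is more direct, if you can get the stocks. If that is impractical, Vmat RNAi with serotonin staining to confirm depletion gives an independent test, although it spares any cotransmitters.

For now you could write, "Branch point number at late third instar did not differ detectably between active and inactive TNT (118 versus 112; difference 6, confidence interval −12 to +24; nine animals each)."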